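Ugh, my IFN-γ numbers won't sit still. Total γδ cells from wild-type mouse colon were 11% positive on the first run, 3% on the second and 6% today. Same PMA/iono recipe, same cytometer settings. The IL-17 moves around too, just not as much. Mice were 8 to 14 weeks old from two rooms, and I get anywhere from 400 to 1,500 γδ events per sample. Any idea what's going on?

My best bet is real variation between mice, with prep differences on top. Age and room-specific microbiota both shift gut γδ subsets, which would move both cytokines. Use sex-matched mice from one room, within a two-week age window, and check whether your existing results track room or age.

Next is the mix of cells you recover. Intraepithelial γδ cells make little cytokine after restimulation, so variable carryover dilutes your lamina propria responders. Keep EDTA stripping and digestion times fixed, and add CD8α to flag carryover, plus CD27 and CD44 to follow subsets.

Stimulation can also drift with the same recipe, since cell density and health matter. Use single-use aliquots, about a million cells per well, four hours with brefeldin A and a fixable viability dye.

Low counts add noise, but can't explain it all. At 400 events, a true 6% reads roughly 4 to 8%. Aim for at least 1,000, and gate against an unstimulated control.

To separate these, run three age-matched mice per room on one day, with duplicate wells. Disagreeing duplicates point to technique or counts, while tight duplicates with differences between rooms point to biology. Include an aliquot from one frozen splenocyte batch in every run to catch day effects. If the drift persists, compare groups only within a run.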